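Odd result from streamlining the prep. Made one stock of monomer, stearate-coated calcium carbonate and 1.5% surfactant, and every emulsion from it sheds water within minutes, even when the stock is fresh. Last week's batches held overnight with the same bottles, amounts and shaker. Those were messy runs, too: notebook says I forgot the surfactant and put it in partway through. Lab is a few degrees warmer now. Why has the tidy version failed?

Forgetting the surfactant probably made last week's batches work. The carbonate reached the droplet surfaces first and protected them. In your stock, surfactant can adsorb on the particles and alter their wetting, or beat them to the interface.

Make the stock with just monomer and carbonate. Shake in roughly two thirds of the water, or whatever your notebook suggests, then add the surfactant and finish. Predissolving it in a little reserved monomer makes dosing easier. If you want an open foam, don't wait until all the water is in, as so little surfactant can leave pores closed without fresh interface to reach.

The best order varies between systems, so run premixed and partway addition side by side today, which also tests the less likely temperature explanation. If only partway addition holds, write it into the method. If both fail, repeat at last week's temperature with powder weighed directly into each vial, since carbonate settles quickly in a stock.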